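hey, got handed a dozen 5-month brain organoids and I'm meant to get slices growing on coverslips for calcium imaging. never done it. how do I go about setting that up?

I'd cut 200 to 300 µm vibratome slices, plate them on coated coverslips the same day, grow them for one to two weeks, then load a calcium dye. Practise on two organoids first, keeping the rest whole until plating day.

1. Coat coverslips with 0.1 mg/mL poly-D-lysine, wash, then leave in 20 µg/mL laminin overnight.
2. Blot the organoids and embed in 3% low-melting agarose cooled to about 38°C.
3. Slice slowly, around 0.1 mm/s, in cold sterile HBSS. Keep slices with plenty of healthy rim. The core is often dead and tends to drop out, leaving a usable ring.
4. Remove the agarose and rest the slices in the incubator for just 1 to 3 hours, as slices kept floating for days can fail to stick. Plate in barely enough of their usual medium, plus antibiotics, to cover them. Leave undisturbed overnight, since floating is the main failure. A little Matrigel helps anchor stubborn ones.
5. Top up gently, then half-feed every two to three days, moving gradually to supplemented BrainPhys to support activity.
6. Load 2 to 5 µM Cal-520 AM with 0.02% Pluronic for 45 to 60 minutes at 37°C, wash and rest for 30 minutes.
7. Image warm at 10 to 20 frames per second for five minutes. Finish with 50 mM KCl to check that quiet cells can respond.

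For repeated recordings, add AAV carrying synapsin-driven GCaMP to the whole organoids before slicing, two to three weeks ahead of imaging. Without a vibratome, hand-cut 0.5 to 1 mm pieces work. If you need cultures lasting months, grow slices on membrane inserts at the air-liquid interface.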